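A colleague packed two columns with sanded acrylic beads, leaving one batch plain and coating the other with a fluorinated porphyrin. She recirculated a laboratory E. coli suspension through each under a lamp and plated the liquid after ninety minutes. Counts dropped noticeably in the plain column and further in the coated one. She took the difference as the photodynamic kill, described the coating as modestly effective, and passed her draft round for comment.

Most people would start with the same subtraction, but it assumes that both kinds of bead remove cells equally without photochemistry. A hydrophobic fluorinated coating can nearly abolish the loss on rough polymer. She may have deducted a background that her coated column lacks, making the kill look too small. If plain beads remove half the cells, that error could reach 0.3 log.

She should run both bead types lit and dark, at least in triplicate, with matched packing, aeration, temperature and timing. With L = log10(initial count / final count), the estimate is:

[L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]

This treats the losses as independent. If coated beads remove almost nothing in darkness and the plain runs agree, essentially the whole lit reduction belongs to photosensitization. The plain-bead loss is then reported separately.

Evidence for reduced adhesion covers only one strain and coating in buffer, so her own dark run must decide. If its loss is substantial, she should recover and plate attached cells and compare total survivors.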